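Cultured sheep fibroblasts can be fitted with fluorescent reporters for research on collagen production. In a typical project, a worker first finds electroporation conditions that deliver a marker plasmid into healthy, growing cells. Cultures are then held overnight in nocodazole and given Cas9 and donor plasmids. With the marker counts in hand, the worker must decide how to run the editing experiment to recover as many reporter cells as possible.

Conditions established on growing fibroblasts can kill most arrested ones. After 15 hours in nocodazole, begin about one-sixth lower, for example at 250 V instead of 300 V. Bracket that voltage, compare survival with unpulsed arrested cells, and maximize live transfected yield. Pretreatment improves insertion only marginally, however. Pulsing untreated cells normally with 70 µg/ml nocodazole in the cuvette may increase apparent knock-in roughly fourfold. Because this guidance derives from one mouse reporter line and results differ among laboratories, test it in sheep cells against a DMSO control and sequence both insertion junctions.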